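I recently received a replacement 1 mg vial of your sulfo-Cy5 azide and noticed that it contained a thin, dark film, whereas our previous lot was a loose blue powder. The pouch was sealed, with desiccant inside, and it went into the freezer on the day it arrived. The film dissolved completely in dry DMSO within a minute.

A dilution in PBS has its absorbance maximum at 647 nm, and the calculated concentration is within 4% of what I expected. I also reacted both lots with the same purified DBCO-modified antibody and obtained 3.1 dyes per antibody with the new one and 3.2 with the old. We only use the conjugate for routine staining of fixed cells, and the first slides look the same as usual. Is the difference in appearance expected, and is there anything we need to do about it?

Yes, the difference is expected, and you can carry on using the new vial as usual. A milligram of sulfo-Cy5 azide can dry as either a loose powder or a thin film, depending on small differences in how the solvent was removed. The film looks darker because the dye is packed into a continuous layer that scatters less light.

Your checks cover what matters. The material dissolved readily, the 647 nm maximum is right for this dye, and a concentration within 4% of the expected value is consistent with ordinary filling and pipetting variation. Most usefully, 3.1 versus 3.2 dyes per antibody is effectively the same result and shows that the azide reacts normally. There is no need for further testing or any change to your labelling ratio or staining dilution.

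Keep the DMSO stock at −20 °C in small, tightly capped aliquots protected from light, and let each reach room temperature before opening so that it does not collect moisture. If a future vial arrives as a film, run the solvent over the inside walls, vortex and spin briefly to recover all the dye.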